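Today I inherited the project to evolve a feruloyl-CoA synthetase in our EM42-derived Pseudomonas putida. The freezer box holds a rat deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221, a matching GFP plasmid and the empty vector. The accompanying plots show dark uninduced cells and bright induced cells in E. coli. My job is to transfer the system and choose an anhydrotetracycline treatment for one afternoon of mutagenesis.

Those plots cannot promise me an off state in P. putida. Even at low copy number, I should anticipate roughly 1-fold induction here, with mutations starting at plasmid entry. Support for that is slim, and other labs' results vary, including working cassettes with this name, so I will check ours.

I'll measure the matching GFP plasmid by cytometry in both hosts, with zero and full inducer, at zero, one and two hours. If both peaks are bright and the medians give (induced − empty)/(uninduced − empty) near one, an afternoon pulse requires retuning or replacing the regulator.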